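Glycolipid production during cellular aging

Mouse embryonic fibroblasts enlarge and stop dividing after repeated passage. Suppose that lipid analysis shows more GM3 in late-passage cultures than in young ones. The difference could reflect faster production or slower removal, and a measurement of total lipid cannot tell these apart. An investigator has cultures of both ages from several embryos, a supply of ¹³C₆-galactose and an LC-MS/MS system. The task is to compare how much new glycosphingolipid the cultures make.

The most consequential choice is to leave the cells in DMEM containing 25 mM glucose. Reasoning from isotope dilution alone suggests withdrawing unlabeled sugar. Yet human fibroblasts are reported to incorporate far less label without glucose, and low-glucose medium shares the problem.

A plausible, untested explanation is that the signal reflects the pace of synthesis as well as precursor enrichment. Galactose has its own route to UDP-galactose, whereas the cell relies on glucose for energy, ceramide and sialic acid. Withdrawal may thus gain little enrichment while sacrificing much synthesis.

Because the evidence is qualitative and concerns human cells, begin with a 24-hour mouse pilot at 0, 5 and 25 mM glucose, keeping tracer constant. Examine labeled amount per milligram of protein alongside labeled fraction, as they can disagree. Anticipate weak signals from restricted cultures and do not dilute those extracts beforehand.

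Unless the pilot indicates otherwise, seed roughly 100,000 cells per well in 12-well plates. A day later, supply fresh growth medium with 25 mM glucose and 2.5 mM labeled galactose, with no starvation period. Collect wells at several points between 7 and 38 hours. Extract the equivalent of 30–50 µg of protein with internal standards.

For singly charged ions, the target is unlabeled m/z + 6.02 × n, with n labeled hexoses. Record M+6 for hexosylceramide, M+6 and M+12 for lactosylceramide (LacCer) and GM3, and M+6, M+12 and M+18 for Gb3. The heavier forms arise because UDP-galactose epimerizes to UDP-glucose. Omitting them can understate labeled LacCer and GM3 more than threefold, even with glucose abundant.

Verify that labeled product accumulates and that M+12 predominates in those two lipids. To assess flow through LacCer synthase, add labeled LacCer to its labeled products, GM3 and Gb3. Compare aged cultures with several young lines at identical times, since normal lines vary. The outcome is relative incorporation; absolute flux would require measured precursor enrichment.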